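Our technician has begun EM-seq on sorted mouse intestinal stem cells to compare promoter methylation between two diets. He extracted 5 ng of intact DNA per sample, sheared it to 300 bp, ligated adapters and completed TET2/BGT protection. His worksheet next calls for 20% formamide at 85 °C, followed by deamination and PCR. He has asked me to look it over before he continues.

The standard 20% formamide at 85 °C has a drawback when scarce DNA is several kilobases long: yield suffers, probably because heat breaks strands between their adapters. Such libraries call for about 67% formamide at 80 °C.

His fragments, however, are 300 bp, so each presents little opportunity for a break. Low input alone is no reason to switch, and no benefit has been shown for short-read libraries. He should denature for 10 minutes as planned, chill immediately, deaminate and amplify, then make the usual conversion check on his unmethylated control.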